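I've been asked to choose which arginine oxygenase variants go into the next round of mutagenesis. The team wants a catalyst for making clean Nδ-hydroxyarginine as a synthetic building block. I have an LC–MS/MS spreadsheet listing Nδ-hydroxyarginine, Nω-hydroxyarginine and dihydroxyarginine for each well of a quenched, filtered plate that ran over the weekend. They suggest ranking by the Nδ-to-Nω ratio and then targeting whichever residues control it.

That ratio measures selectivity only if the enzyme made both isomers. Dihydroxyarginine can revert by itself, so wells that made more, or waited longer, could look unselective. We might target site preference when our real problem is overoxidation.

I'll repeat representative reactions, measure the protein-free filtrates immediately with an internal standard, and remeasure after hours, a day and a week on the bench. This chemistry is thinly documented, so I need my own rate. If Nω grows appreciably as dihydroxyarginine falls within a weekend, I'll rescreen with short, equal delays before ranking.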